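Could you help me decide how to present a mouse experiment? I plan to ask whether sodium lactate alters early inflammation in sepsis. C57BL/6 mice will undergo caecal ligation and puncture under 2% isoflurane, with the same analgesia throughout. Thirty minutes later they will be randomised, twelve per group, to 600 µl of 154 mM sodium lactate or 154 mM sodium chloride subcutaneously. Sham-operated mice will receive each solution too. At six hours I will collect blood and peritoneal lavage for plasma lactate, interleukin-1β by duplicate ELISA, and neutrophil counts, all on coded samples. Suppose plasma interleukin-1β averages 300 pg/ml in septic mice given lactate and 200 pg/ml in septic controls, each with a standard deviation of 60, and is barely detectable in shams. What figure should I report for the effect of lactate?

My first thought is what the injection delivers besides lactate. Each mouse receives about 92 µmol of sodium, roughly 3.7 mmol/kg at 25 g, and salt or osmotic load can affect inflammation. But both solutions supply the same sodium in the same volume, at a nominal 308 mOsm/l, which is close to plasma. To explain a 50% difference in interleukin-1β I would need a substantial mismatch, and there is essentially none.

Next I wonder about the anions. Metabolising lactate generates bicarbonate, perhaps a few millimolar at this dose, whereas saline is mildly acidifying. That could contribute, but it is part of what giving sodium lactate does. It would only change my answer if you wanted to claim direct signalling by the lactate ion, for which I would add a bicarbonate comparator.

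Could the lactate stock carry something inflammatory, such as endotoxin? It would have to add appreciably to the bacterial load from a punctured caecum, which is unlikely with a clean preparation, and the quiet lactate-treated shams argue against heavy contamination. Isoflurane, analgesia and sample handling are shared between randomised groups, so I see no imbalance there either.

That leaves the arithmetic. The difference is 100 pg/ml, and its standard error is 60 × √(2/12), or about 24.5 pg/ml, counting each mouse once after averaging its duplicate wells. With 22 degrees of freedom, the 95% margin is about 51 pg/ml. Since both sham groups are barely detectable, subtracting them would change almost nothing.

I would report that sodium lactate raised six-hour plasma interleukin-1β in septic mice by 100 pg/ml compared with equimolar saline (95% confidence interval about 49 to 151; 300 versus 200 pg/ml, SD 60, twelve per group; p ≈ 0.0005). That is a 50% increase, and I would plot the individual mice with the shams alongside.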